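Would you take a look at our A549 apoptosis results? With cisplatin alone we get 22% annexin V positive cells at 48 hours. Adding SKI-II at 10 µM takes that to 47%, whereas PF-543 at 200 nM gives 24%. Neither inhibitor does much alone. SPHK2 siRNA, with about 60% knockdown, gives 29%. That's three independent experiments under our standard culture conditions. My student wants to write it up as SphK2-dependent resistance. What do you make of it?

I wouldn't call it SphK2-dependent yet. SKI-II adds 25 percentage points, while knockdown adds only seven. That could reflect incomplete knockdown, but SKI-II also inhibits SphK1 and dihydroceramide desaturase (DES1), and DES1 is my leading suspect.

- Test two SPHK2 siRNAs achieving over 80% knockdown, or a knockout, against matched controls. If SKI-II still sensitises knockout cells, it has another target.
- Try a selective SphK2 inhibitor such as SLM6031434, with and without PF-543, to reveal redundancy between the kinases.
- Measure S1P and dihydroceramides, and see whether DEGS1 knockdown mimics SKI-II.
- Before excluding SphK1, repeat 200 nM PF-543 in 5% delipidated FBS alongside your usual serum, with submaximal cisplatin in each. Serum supplies S1P, which might mask SphK1 inhibition.

If deeper SphK2 loss sensitises and re-expression reverses it, your student has the claim. Today you can say that SKI-II enhances cisplatin-induced apoptosis, whereas PF-543 at an SphK1-selective dose does not in your standard medium.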